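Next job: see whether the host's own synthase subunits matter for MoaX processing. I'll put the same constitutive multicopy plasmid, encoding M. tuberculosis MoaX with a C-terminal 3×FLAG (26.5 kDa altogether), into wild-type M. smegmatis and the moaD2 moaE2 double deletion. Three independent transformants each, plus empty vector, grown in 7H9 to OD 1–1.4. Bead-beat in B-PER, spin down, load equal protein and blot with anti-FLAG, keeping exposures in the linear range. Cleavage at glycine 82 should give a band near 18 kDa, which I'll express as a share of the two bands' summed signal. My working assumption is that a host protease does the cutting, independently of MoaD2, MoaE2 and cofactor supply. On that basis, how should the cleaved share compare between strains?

I'm measuring a ratio within each lane, and both the precursor and the C-terminal fragment carry one tag, so modest differences in loading or expression should largely cancel. If the answer proved wrong despite clean empty-vector lanes and agreeing transformants, I would look at what happens between cleavage and loading.

Could the fragment survive differently without the host subunits? The 18 kDa piece is the MoaE-like half, and unpartnered subunits can be degraded. To turn a 50% share into 33%, though, half the fragment would have to disappear selectively in the mutant. Cleavage supplies its own MoaD-like partner in equal amounts, and multicopy expression probably outweighs the host subunits anyway, so I think that unlikely.

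I also wonder about the spin, since insoluble full-length MoaX would be discarded and inflate the cleaved share. That could shift the absolute figure, but to distort the comparison it would have to differ substantially between strains. With the same construct, growth stage and extraction, and no evident need for host subunits to fold the fusion, I see little reason for that.

On your assumption, I expect about the same cleaved share in wild type and the double deletion, with the band near 18 kDa in both and any remaining precursor near 26.5 kDa. That would show that MoaD2 and MoaE2 are dispensable for processing. It would not separately establish independence from the cofactor, because MoaX can itself restore synthesis in the mutant.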